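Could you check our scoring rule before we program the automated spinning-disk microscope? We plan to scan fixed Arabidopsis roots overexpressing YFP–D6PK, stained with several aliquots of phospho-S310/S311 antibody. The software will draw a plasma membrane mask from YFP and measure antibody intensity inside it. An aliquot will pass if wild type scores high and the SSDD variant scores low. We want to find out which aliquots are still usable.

That rule would discard good aliquots. In these roots, the antibody leaves wild-type membranes blank and stains SSDD membranes, because it recognizes the mimic and does not simply follow YFP. Wild type stains internally after brefeldin A.

Add seedlings given 10 µM brefeldin A for 30 minutes, mock-treated seedlings, and drug-treated d6pk d6pkl1 d6pkl2 knockouts. Extend the mask to the cell interior and score antibody–YFP correlation. Keep every aliquot that shows phosphate dependence on a blot and gives drug-induced internal staining matching YFP, with no gain in the knockout.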